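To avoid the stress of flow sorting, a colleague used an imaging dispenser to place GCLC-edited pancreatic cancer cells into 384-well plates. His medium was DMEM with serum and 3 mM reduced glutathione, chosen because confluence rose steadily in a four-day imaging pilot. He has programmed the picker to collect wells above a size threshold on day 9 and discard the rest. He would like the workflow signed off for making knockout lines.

The workflow needs β-mercaptoethanol before it is approved. Gentle dispensing does not change what an isolated GCLC-null cell requires. Glutathione by itself can produce a convincing four-day growth curve and still give almost no colonies, so the pilot ended too early.

He should dispense again into medium containing 3 mM freshly dissolved reduced glutathione and a 1:550 dilution of 55 mM β-mercaptoethanol, which gives 100 µM. Both should stay in throughout expansion and maintenance. A ferroptosis blocker is no substitute, as most of the death is apoptotic. Nor is switching to glutathione ethyl ester a dependable fix, because it may not raise intracellular glutathione.

He should also remove the day 9 cutoff, which would discard slow-growing knockouts, and confirm candidates by sequencing and immunoblot.

This rescue may not hold in every line, given the mixed reports from other labs. He can check it by seeding verified knockouts at 1,000–3,000 per 60 mm dish, in glutathione with and without β-mercaptoethanol, and scoring colonies on days 10 and 17.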